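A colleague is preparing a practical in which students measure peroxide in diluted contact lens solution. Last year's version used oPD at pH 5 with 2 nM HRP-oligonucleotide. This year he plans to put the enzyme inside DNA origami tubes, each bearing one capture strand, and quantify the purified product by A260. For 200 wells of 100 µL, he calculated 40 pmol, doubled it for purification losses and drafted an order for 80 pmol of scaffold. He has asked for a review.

The arithmetic is correct, but it treats a mole of tubes as having the activity of a mole of free conjugate. A260 includes vacant tubes, and confinement may change how the enzyme performs.

With oPD at pH 5, tubes can fall about fivefold short even with four capture strands, and TMB can fare worse. That estimate rests on one design of unknown occupancy. Closed, well-loaded cages can go the other way, to around ten times free turnover with ABTS at pH 7.5. Which difference accounts for these mixed outcomes is untested, so he should check his own material as follows.

First, provide several capture strands, since using one instead of four can cost about two thirds of the rate. Make a few small, independent loadings. Take tubes with no capture strands through the same procedure to reveal residual free HRP, which could otherwise supply most of the colour.

Next, and most importantly, compare activities in the class's actual reaction mixture. Try 0.2, 0.6, 2, 10, 20, 40 and 80 nM tubes against 2 nM conjugate supplemented with empty origami that cannot bind it. Keep pH, salts and solvent identical.

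Then subtract blanks and divide the initial slope per nM of tubes by the initial slope per nM of conjugate. This ratio, r, already covers occupancy, and the class needs 2/r nM. Confirm that this gives enough colour when the students will read their plates. Extra oPD is unlikely to rescue weak tubes, because Michaelis constants shift only moderately at most.

Finally, recalculate the order. The wells need 40/r pmol, to which he should add pilots and repeats before dividing by recovery. If he must order today, a downside of r = 0.2 and 50% recovery implies 400 pmol before extras. That is only a budgeting scenario until he has measured r.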